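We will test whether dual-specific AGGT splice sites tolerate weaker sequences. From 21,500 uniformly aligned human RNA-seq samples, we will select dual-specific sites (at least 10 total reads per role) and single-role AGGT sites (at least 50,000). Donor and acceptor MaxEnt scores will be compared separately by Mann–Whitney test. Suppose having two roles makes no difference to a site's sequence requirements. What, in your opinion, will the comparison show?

The two groups differ in how they are selected as well as in how many roles they have. Ten reads across 21,500 samples can come from a cryptic site used very rarely, or from splicing noise. Requiring 50,000 reads, a threshold 5,000 times higher, selects mostly well-established, efficiently used sites. Read count depends partly on gene expression, but also on splice-site strength, which is what MaxEnt estimates. The single-role group is therefore enriched for strong sequences, while the dual-specific group admits many weak ones, particularly in their minor role.

The Mann–Whitney test cannot separate this selection effect from an effect of having two roles, and more sites will only make the biased difference more significant. A fair comparison would apply the same thresholds and match sites, separately for each role, on read support and host-gene expression.

As designed, I expect dual-specific sites to score significantly lower as both donors and acceptors even though their sequence requirements are the same, falsely suggesting that they tolerate weaker sequences.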